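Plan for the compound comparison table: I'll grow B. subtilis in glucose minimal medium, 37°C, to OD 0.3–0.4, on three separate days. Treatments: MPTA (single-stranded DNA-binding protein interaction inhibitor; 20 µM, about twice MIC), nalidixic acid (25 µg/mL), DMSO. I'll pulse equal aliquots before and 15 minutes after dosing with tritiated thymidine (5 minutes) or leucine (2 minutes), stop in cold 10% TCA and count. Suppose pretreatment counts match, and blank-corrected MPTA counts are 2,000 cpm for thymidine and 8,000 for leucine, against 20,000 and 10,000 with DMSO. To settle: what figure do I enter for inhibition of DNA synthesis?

Let's put the two ratios side by side. Since pretreatment counts match, we can compare directly with DMSO: thymidine is 2,000/20,000, or 10% of control, and leucine is 8,000/10,000, or 80%.

Could we simply be counting fewer living cells? For killing to explain the thymidine result, about nine cells in ten would have to stop working, and leucine would fall to around 1,000 cpm. We have 8,000. Even if we blame the whole leucine drop on lost cells, the remainder incorporate thymidine at 0.10/0.80 of control, which is still about 88% inhibition. Continued leucine incorporation also needs transport and ATP, so a general energy collapse is unlikely. The cells may later fail to form colonies, but they are active during our pulse.

Could the control run out of thymidine in five minutes? Roughly 10⁸ cells per mL, each needing a few million thymines per hour, use tens of picomoles per mL during the pulse. That is comparable to a tracer dose, but the cells also make their own thymidylate, so the counts are our better guide. At roughly 30–40% counting efficiency, 20,000 cpm is about 0.025 µCi, only a few percent of the label if we add around 1 µCi per aliquot. Exhaustion by incorporation therefore looks unlikely. Even if thymidine breakdown flattened uptake enough to understate only the control twofold, we would move from 90% to 95%, with the same interpretation.

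So we enter 90% inhibition of DNA synthesis, calculated as 100 × (1 − 2,000/20,000). We label it as thymidine incorporation relative to DMSO, measured 15–20 minutes after adding 20 µM MPTA. Beside it we put 20% inhibition of protein synthesis, which shows a preferential effect on DNA synthesis at this dose and time.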